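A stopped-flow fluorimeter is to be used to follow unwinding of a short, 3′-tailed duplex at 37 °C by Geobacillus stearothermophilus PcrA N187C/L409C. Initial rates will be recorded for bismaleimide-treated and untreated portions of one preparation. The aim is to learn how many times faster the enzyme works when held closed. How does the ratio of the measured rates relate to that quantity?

First titrate both portions, at equal limiting concentrations, with 0, 10, 50 and 100 mM fresh dithiothreitol (DTT), because a spontaneous disulfide can lock untreated enzyme.

Let fraction f be locked, with rate L, and the remainder have rate U. Assuming additive rates and equivalent locks, the ratio is L/[fL + (1 − f)U], which cannot exceed 1/f. Recovering L/U requires f near zero.

Amplification near 65 °C persists in 10 mM DTT and is inhibited above roughly 50 mM, but stopped-flow needs its own threshold. Measure both rates in the dose that most slows untreated enzyme while sparing crosslinked enzyme.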